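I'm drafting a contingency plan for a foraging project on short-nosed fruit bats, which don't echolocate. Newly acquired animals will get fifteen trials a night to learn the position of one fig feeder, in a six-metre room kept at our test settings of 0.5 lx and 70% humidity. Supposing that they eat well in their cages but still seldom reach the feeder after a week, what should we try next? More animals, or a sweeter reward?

Both of those leave the animals meeting an unfamiliar problem with only the cues available in the final test. Finding a goal for the first time usually takes better information than returning to it, so an environment can block learning while being quite adequate for performance.

Your bats rely on their eyes to get around, and 0.5 lx might show them too little of a strange room. If so, replacements would stall too, and you could abandon a workable assay.

I would try more light first. Egyptian fruit bats may fail to learn where a perch is in dim light but reach it there once taught in a lit room, probably from visual memory. Yours see differently, perhaps, and lack sonar for the final approach, so treat this as a lead to check. Keep the feeder where it is, raise the room to about 28 lx, and train to 80% success on two consecutive days. Then return to 0.5 lx and retrain to the same criterion. If the obstacle is only in learning, they should pass both stages, and you can then start testing.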